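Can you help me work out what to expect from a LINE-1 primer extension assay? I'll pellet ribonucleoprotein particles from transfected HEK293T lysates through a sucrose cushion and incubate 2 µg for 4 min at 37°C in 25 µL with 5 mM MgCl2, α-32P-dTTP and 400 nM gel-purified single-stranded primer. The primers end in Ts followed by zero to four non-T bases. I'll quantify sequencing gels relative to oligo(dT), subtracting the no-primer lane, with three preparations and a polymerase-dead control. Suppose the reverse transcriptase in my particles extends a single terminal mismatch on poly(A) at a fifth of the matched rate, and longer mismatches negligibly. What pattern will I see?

Let's follow the label. Our primers anneal to poly(A) RNA in the particles, and the reverse transcriptase adds radioactive Ts. The primers themselves are unlabelled, so we see only extension products, as a ladder above primer length.

Could a nuclease in this crude pellet trim the mismatches and create good primers? We have 400 nM in 25 µL, or 10 pmol, against probably femtomoles of active enzyme. For trimmed molecules to rival the genuine single-mismatch signal, roughly a tenth to a fifth of that pool, or 1 to 2 pmol, would need repairing within four minutes. That is a lot for 2 µg of material after the cushion has removed most soluble nucleases. Trimming of already bound primers could be more efficient, but LINE-1 reverse transcriptase has no proofreading exonuclease. We would expect a faint background at most, and appreciable signal from the longest mismatches would flag anything worse.

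So we should see a strong ladder for the matched primer, near the oligo(dT) level if its T tract anneals comparably. One terminal mismatch should give about 20% of the matched signal, and two, three or four should fall near zero after subtraction. The polymerase-dead particles should give essentially no ladder.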